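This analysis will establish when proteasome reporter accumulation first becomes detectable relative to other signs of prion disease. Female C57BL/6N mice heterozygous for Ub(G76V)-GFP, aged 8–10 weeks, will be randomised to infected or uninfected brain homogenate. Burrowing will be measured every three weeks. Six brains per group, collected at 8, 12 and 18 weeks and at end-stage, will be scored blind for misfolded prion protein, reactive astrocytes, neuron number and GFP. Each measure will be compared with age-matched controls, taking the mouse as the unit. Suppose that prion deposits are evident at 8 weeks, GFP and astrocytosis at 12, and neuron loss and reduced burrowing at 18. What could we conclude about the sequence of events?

Think first about what a thalamic or other brain cell experiences after inoculation. Injection injury and foreign homogenate could stress it enough to retain GFP, but your controls receive both, and that response should have subsided long before 12 weeks. During collection it loses oxygen and ATP, but a few minutes before fixation allow little new GFP to form, so this is unlikely to create a group difference.

The larger consideration is that a cell can be struggling before your assay notices. Deposits accumulate steadily, whereas GFP appears only once degradation falls behind synthesis, and neurons can lose synapses well before they disappear from a count. These lags could reorder the true onsets, but your stated aim is first detection.

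You could therefore conclude that deposits are detectable by 8 weeks, that reporter accumulation and astrocytosis become detectable between 8 and 12 weeks, and that both precede measurable neuron loss, which emerges between 12 and 18 weeks. Burrowing declines detectably between 15 and 18 weeks, assuming the 15-week test was normal. You couldn't order GFP against astrocytosis, or neuron loss against burrowing. The sequence fits an early contribution of proteasome dysfunction to disease, although timing alone doesn't establish causation.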